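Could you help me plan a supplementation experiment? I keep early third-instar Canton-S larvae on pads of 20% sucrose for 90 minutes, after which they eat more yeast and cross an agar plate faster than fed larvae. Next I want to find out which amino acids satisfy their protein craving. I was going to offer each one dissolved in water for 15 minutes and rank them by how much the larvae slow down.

Every solution could look effective, because each supplies water. Your sucrose treatment leaves larvae thirsty, roughly doubling their drinking, and plain water restores normal crawling within those same 15 minutes. Their yeast appetite doesn't establish why they hurry.

First compare speed in fed larvae, larvae kept on sucrose, and sucrose larvae given only water, rinsing all equally briefly. If water removes the increase, abandon speed as your ranking measure. Test the amino acids for reversal of yeast intake instead, always against the water-only group, and check with complete food how long that appetite takes to subside.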